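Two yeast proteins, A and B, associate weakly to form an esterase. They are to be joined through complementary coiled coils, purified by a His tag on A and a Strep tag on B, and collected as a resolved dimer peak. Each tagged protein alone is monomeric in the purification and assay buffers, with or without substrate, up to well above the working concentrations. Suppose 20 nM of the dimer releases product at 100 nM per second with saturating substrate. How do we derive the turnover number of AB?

Each subunit stays monomeric on its own under the conditions that will be used. That settles which terms belong in the rate equation.

Start with how the signal arises. Every active species in the cuvette adds product to the same pool. For independently acting dimers at saturation, the general expression is

v = k_AB[AB] + k_AA[AA] + k_BB[BB].

Next, ask which of those species can exist. A homodimer term matters when one partner pairs with itself, because tethering and purification through both tags do not guarantee its removal. EGF-bound, kinase-deleted EGFR/HER2 is such a case: EGFR homodimers can make up about half its dimer particles in cryo-EM.

For a mixture of AA and AB, let D be the total dimer concentration and f the fraction that is AB. Dividing the rate by D gives

k_obs = v/D = f × k_AB + (1 − f) × k_AA.

An average dimer then holds 2 − f copies of A and f copies of B. The molar ratio of A to B is R = (2 − f)/f, so f = 2/(R + 1). A self-associating A would therefore oblige us to exclude AA or to measure both R and k_AA.

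Now apply what we know about the esterase. Neither AA nor BB forms, and the sizing column separates the dimer from unpaired subunits. The peak is AB, so f = 1, the homodimer term vanishes, and

k_AB = v/D.

Finally, put in the measurements. Determine D from the protein concentration, using the combined mass of one tagged A and one tagged B. Take the initial linear slope of product formation and subtract spontaneous hydrolysis in an enzyme-free blank. If the net rate is the supposed 100 nM per second, dividing by 20 nM gives 5 per second. Report that as the heterodimer's turnover number.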